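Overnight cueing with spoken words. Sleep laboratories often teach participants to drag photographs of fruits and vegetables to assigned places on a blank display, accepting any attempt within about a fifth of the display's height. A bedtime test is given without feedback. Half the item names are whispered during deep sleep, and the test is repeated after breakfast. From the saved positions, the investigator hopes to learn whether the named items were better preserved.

What a sleeper retains after such tolerant training is a private, slightly inaccurate location, and a whispered name presumably revives that version. Measure preservation as drift, the straight-line distance from an item's bedtime placement to its morning placement. Smaller drift for named items indicates stabilization. Distance to the assigned place can conceal this, even after baseline correction, because a memory can travel far while staying equally wrong.

Trust drift only if, with conditions combined, it averages below morning error for most sleepers. Always present accuracy too, as drift's statistical advantage is still uncertain.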